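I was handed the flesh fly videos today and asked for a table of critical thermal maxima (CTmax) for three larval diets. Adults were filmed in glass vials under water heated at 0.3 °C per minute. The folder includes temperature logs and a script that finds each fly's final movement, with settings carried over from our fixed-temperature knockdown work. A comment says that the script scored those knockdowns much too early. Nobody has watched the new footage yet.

My first impulse is to run the script and call the values conservative, since it misses faint twitches. But that comment describes a different assay. The script keeps the last signal above the noise threshold, so one bubble, speck or flicker after coma is enough to replace the true endpoint. Steadily warming water could well produce more of those than the old calibration captured, and they would probably outweigh the missed twitches. At our rate, a blip five minutes late adds 0.3 × 5 = 1.5 °C. My provisional note should therefore say that CTmax is more likely too high.

I can't just subtract an offset. Support for this expectation is slim, and the explanation is an inference, so I need to find the direction on our own rig.

First I'll put dead flesh flies through a full ramp and see whether their signal climbs as the bath warms. Their maximum gives me a threshold for this species and assay. With all activity summed in 15-second bins, I'll subtract that threshold and turn negatives into zeros.

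Next I'll plot each trace against logged temperature. I should see a burst of activity and then collapse. Any endpoint stranded well past the collapse sends me to the footage. If many flies share one value, I'll look for a common flicker or the end of the file before admiring the precision.

The essential job is scoring some flies from every diet by eye. I'll calculate script minus eye, then test the method effect and its interaction with diet. The diet ranking may hold even if all the temperatures are shifted.

I'll also extract total distance and the last crossing of the vial's midline, since either could show a diet effect that final movement misses. Both the software and I must judge crossings by the body centre, and I'll list how many flies never cross.

Until those checks are done, I'll label the table as relative values only.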